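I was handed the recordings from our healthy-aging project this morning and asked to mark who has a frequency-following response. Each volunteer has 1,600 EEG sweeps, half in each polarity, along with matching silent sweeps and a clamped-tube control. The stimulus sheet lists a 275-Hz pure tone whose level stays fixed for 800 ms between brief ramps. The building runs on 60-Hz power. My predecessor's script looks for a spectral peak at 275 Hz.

Before trusting one frequency, I should ask what the sound contained. Had it been sinusoidally amplitude-modulated, there would be energy at the carrier and at two sidebands, one modulation frequency above and below it. A healthy person can show a detectable response at a sideband alone, so I would need to test the uncontaminated ones before recording a negative. But the sheet specifies a pure tone at a fixed level. Its steady portion contains only 275 Hz, and the script is looking in the right place.

Here is how I will run it.

First, I fix 275 Hz as the sole target. It is well clear of the mains harmonics at 240 and 300 Hz.

Second, I average the sweeps for each polarity and subtract one average from the other. Adding them would cancel the component I want.

Third, I take a 600-ms stretch within the steady response and transform it with no zero padding. That holds exactly 165 cycles, which puts the target directly on a bin.

Fourth, I divide the power in that bin by the mean of the eight bins below and eight above, none of which touches a mains harmonic. If the noise is flat there, chance ratios follow F(2, 32).

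Fifth, I mark a response wherever the ratio exceeds 3.29, the 0.05 cutoff, using that value for every volunteer. Extra targets would only raise the cutoff while testing frequencies that were never played.

Sixth, I put the same number of silent sweeps through these steps to see how often noise passes, and I inspect the clamped-tube spectrum for leakage at 275 Hz.

For anyone who falls short, I will look over the noise floor and the number of usable sweeps, then enter "not detected." That entry does not establish a hearing problem.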